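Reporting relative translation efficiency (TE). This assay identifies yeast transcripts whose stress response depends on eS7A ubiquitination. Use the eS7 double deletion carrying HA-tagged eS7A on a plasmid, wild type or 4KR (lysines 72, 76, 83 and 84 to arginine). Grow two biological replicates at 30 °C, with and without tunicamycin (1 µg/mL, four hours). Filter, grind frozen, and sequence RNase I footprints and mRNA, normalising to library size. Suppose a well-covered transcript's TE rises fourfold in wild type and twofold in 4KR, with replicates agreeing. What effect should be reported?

TE is footprint abundance divided by mRNA abundance. Because both are normalised to library size, it measures a transcript's translation relative to the rest of that sample. The 4KR substitutions might slow protein synthesis generally, but a slowdown shared across transcripts cancels in this normalisation. Any constant, transcript-specific difference between strains also cancels when each is compared with its own untreated control. To produce this result, the mutation must affect this transcript's stress response disproportionately, which is what the assay seeks.

Report that tunicamycin induction of relative TE is halved in 4KR, from fourfold to twofold (a log2 difference of −1). The response is partly dependent on the eS7A ubiquitination sites.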